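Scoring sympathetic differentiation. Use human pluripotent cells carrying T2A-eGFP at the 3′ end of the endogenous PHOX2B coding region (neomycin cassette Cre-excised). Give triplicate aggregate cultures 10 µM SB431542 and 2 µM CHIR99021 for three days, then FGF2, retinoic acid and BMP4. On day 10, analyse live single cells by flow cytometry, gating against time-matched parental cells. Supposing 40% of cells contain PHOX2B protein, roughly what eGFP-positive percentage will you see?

Let's draw the locus first. We have the endogenous PHOX2B promoter, the coding region, T2A and then eGFP, all in one reading frame. A ribosome has to translate PHOX2B before it reaches eGFP, so the two are made roughly one for one.

Could we get green cells without PHOX2B through leakiness? We would need an independent source of eGFP expression, but it has no promoter of its own, and the selection cassette that might have disturbed the locus is gone. To move 40% to 50%, a sixth of the negative cells would have to cross our gate, which is implausible in a correctly targeted line. The time-matched parental cells take care of autofluorescence.

Then we consider timing. eGFP matures in roughly an hour and persists for about a day, so we could miss cells that have just switched on and count some that have just switched off. But PHOX2B is sustained in the sympathetic lineage, and differentiation unfolds over days, so these groups should be small and partly offset each other.

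We should therefore see roughly 40% eGFP-positive cells among live singlets, give or take a few points for dim cells and gate placement.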